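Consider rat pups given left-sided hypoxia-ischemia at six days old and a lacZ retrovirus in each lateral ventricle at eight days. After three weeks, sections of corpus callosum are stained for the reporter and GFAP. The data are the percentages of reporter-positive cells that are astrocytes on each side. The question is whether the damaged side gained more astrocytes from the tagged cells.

A hemisphere's labeled total is N = D × p × g, where D counts accessible dividing cells at injection, p is infection probability, and g is surviving callosal progeny per founder. D consists mostly of progenitors, which injury kills, so N should fall even while rare stem cells multiply.

Astrocytes number N × f, where f is their fraction. Dividing injured by contralateral gives R × (injured f / contralateral f), with R the ratio of totals. Comparing percentages silently assumes R = 1. Because evidence on its size is limited, count R in these same sections.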